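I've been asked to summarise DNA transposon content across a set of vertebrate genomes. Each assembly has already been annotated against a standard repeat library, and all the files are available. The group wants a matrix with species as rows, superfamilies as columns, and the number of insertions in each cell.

What does a cell actually assert? It says that these repeats belong to this superfamily, and so far I have only the library's word for it. A mistaken name could turn an unsupported superfamily into thousands of copies. Merging fragments wouldn't help, and agreement between species might only reflect the shared library.

So my first product should be a list of families with the evidence for each, beginning with Mutator, whose vertebrate entries are especially suspect. Already verified families go straight through. For the others, I'll translate the consensus in six frames, compare it with independent transposases from several superfamilies, and fit it to a curated DDE domain alignment. Acceptance requires the catalytic triad within its conserved blocks, with a tree for close calls. Noncoding families need termini and target site duplications shared with an accepted one. Extra candidates from tBLASTn face the same standard.

The matrix will hold insertions from accepted families, with unconfirmed hits reported alongside. Cells without support will say "none confirmed", which allows for degraded elements. If I can't do the checks, I must mark the Mutator column unverified.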